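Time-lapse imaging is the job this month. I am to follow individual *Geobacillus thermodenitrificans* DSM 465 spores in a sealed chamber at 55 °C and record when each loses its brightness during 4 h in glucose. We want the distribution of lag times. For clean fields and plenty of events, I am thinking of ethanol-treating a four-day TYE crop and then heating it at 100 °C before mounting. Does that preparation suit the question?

It would leave me with almost nothing to time. These spores are activated by ethanol or by heat, but heating after ethanol all but eliminates their glucose response over 4 h. Watching them individually changes none of that, because the loss comes from what happens before they reach the stage. I would end up with tracks that stay bright to the last frame, and I might blame the chamber or call the strain unresponsive.

So I have to pick one treatment. Germination is comparable either way, and I already want ethanol for killing vegetative cells. That means a water wash, 50% ethanol at 25 °C for 1 h, and four further water washes. Tween is tempting for separating clumps, but it makes ethanol activation unreliable, so it stays out.

Even properly activated crops do not always germinate fully, so I will report the fraction still bright alongside the lag times. I will mount the ethanol-treated spores without any heat shock in 25 mM HEPES, pH 7.4, with 100 mM glucose, and film three independent preparations.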